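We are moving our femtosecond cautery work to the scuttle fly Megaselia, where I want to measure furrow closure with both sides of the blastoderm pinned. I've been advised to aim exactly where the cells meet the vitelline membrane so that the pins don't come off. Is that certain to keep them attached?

No, but it is your best starting choice. The advice reflects Drosophila bench practice rather than systematic testing. There, pins at that interface can survive all of invagination, while pins 2–5 μm deeper resist and then pull free. Assume Megaselia behaves similarly.

Compare both depths on opposite flanks of several embryos, alternating sides. Expect deeper pins to fail first, and otherwise revise dose and placement. Then pin at the interface, refocus along the curve, film every 15–20 s, and score restrained closure only until something detaches or tears.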